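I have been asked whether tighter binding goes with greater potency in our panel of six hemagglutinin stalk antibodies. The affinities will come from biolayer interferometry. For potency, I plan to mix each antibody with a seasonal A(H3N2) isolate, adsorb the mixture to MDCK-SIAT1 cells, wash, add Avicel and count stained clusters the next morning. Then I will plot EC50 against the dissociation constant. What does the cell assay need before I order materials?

Above all, I need antibody in the Avicel, at each well's test concentration, until fixation. With some H3N2 viruses on these cells, washing away a stalk antibody can raise its EC50 roughly 3- to 17-fold. That is established for one antibody, and I cannot assume my six would shift equally. Unequal shifts could scramble the plot.

I will prepare eight threefold dilutions in triplicate, plus untreated controls, with enough virus for 30 to 60 foci per well. After an hour of preincubation at room temperature and an hour of adsorption at 37°C, I will replace the inoculum with 0.5% Avicel in EMEM containing the matching dilution. After 16 to 20 hours at 37°C, I will wash, fix, stain for nucleoprotein and count clusters of five or more cells.

These EC50s will not separate blocked entry from blocked spread, so any correlation will relate affinity to overall focus inhibition. I will order enough antibody for the overlays and label the axis "EC50, continuous exposure."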